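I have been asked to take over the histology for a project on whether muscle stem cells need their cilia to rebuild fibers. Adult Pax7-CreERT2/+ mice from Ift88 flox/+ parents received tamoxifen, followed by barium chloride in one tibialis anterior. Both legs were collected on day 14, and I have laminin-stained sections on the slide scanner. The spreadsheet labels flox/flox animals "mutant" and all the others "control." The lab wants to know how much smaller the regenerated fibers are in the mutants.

Before I outline any fibers, I need to know who is in that control column. With these parents, about two thirds will be flox/+. They carry Cre and received tamoxifen, so their stem cells have lost one Ift88 copy. That alone can reduce both ciliation and regeneration. Averaging them with the +/+ mice would pull my reference toward the mutants.

How much could that matter? If heterozygotes make up a fraction p of controls and have a fraction h of the knockout deficit, I will measure the true difference multiplied by (1 − ph). Supposing h is 0.5, I lose a third of the effect. Scanning more fibers cannot bring it back.

I will work in this order.

1. I will retrieve the genotypes and relabel every mouse as +/+, flox/+ or flox/flox. Only the Cre-positive, tamoxifen-treated +/+ littermates count as controls.
2. I will check whether enough remain, using n ≈ 16(SD/difference)² per group for 80% power at 5% significance. With one Cre/+ parent, each essential genotype is one pup in eight, so a fresh cohort needs about 8n pups.
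3. I will measure centrally nucleated fibers blind to genotype and calculate one mean area per mouse.
4. I will compare flox/flox with +/+ and show the heterozygotes separately, estimating h as (control − heterozygote)/(control − knockout).
5. I will request uninjured myofibers from tamoxifen-treated siblings, about 20 from each of at least four mice per genotype, and stain for PAX7, detyrosinated tubulin and FOP. FOP remains when the cilium is gone, so I must see a shaft. I will score cilia as absent, under 1 µm or longer, and compare percentages per mouse.

The evidence on heterozygotes is thin, and I cannot assume how large their deficit is in this muscle. Even if my few animals show no significant difference from +/+, they will keep their own column.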